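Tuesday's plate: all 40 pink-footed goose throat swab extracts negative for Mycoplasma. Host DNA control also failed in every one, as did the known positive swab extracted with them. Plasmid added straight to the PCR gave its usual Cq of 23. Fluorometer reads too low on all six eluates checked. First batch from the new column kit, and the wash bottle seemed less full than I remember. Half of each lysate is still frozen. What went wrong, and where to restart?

My best bet is that the ethanol was never added to the new kit's wash concentrate, so the DNA washed off the columns. That fits the low bottle, the unreadable eluates and the failed extraction controls, while the plasmid shows that the PCR works. Treat all 40 results as invalid.

Check the bottle's tick box and compare its volume with the label, allowing for what you used. If in doubt, make up a fresh bottle with the stated volume of 96 to 100% ethanol, and check the second wash too if there is one. The next possibilities are that ethanol was left out at the binding step or that buffers were swapped, so compare your steps with the new protocol. Faulty columns are less likely.

Restart from the frozen lysates, but first extract a spare positive or some goose tissue and a blank with the fresh washes, alongside the old kit if you have any. If host DNA comes back, go ahead. If only the old kit works, use that and contact the supplier. Any of Tuesday's eluates spiked with plasmid should give the usual Cq, and a clear delay would mean inhibition as well.

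Warm the lysates to dissolve any precipitate, check whether they already contain binding ethanol, and run four before committing the rest. Eluting in about 50 µl will help offset having half the material.

Even with working controls, these throat swabs may be mostly negative, because healthy wild geese tend to carry mycoplasmas in the cloaca. If you're measuring carriage, test cloacal swabs before concluding that it's rare.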